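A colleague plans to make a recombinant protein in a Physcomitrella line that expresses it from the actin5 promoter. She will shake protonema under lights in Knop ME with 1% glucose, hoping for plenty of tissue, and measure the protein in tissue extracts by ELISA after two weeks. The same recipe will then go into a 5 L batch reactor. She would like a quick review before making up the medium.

The change that matters most is to drop the glucose. In one actin5 line, and possibly others, two weeks in lit flasks with 1% glucose leaves roughly a fifteenth of the measurable product per gram that sugar-free medium gives. Growth does not detectably improve, so there is no extra tissue to make up the difference.

If she has another reason to want glucose, she should split one inoculum among three flasks with it and three without, light them equally, and compare total product on harvest day. Glucose earns its place only if it gives more and does so again after a further passage in sugar.

A better route to yield is the auxin NAA. Added at 10 µM on day 3 of a sugar-free 5 L batch, it roughly doubles that line's total product, although peak biomass falls by about 40% and browning can come sooner. Reactor product peaks around days 7 to 9, so a two-week harvest would be late.

She should use sugar-free Knop ME throughout, run day 3 NAA beside an untreated reactor, and harvest each at its peak.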